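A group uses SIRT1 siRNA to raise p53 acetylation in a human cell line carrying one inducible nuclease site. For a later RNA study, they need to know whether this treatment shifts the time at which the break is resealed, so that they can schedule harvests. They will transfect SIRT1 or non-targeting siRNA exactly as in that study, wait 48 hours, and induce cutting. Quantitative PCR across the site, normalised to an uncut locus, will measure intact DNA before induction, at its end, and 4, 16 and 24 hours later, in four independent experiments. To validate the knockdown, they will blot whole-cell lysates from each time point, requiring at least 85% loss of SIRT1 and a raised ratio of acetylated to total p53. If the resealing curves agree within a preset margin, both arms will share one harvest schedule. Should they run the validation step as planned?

Matching resealing curves would be uninformative if the transfection had failed, because the group would then have compared two effectively untreated cultures. The blots address that directly. Loss of SIRT1 shows that the siRNA worked, and the acetylation ratio shows that it had its intended consequence. Sampling throughout also covers any recovery of the protein by the final harvest, about three days after transfection.

Cutting can itself stabilise p53 and promote its acetylation, but the non-targeting cells are cut too, and the samples taken before induction show the effect of knockdown alone. Dividing by total p53 prevents a rise in abundance from passing as a rise in modification. Since the group already uses this treatment to raise acetylation, the requirement is a reasonable one to meet.

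Whole-cell lysates cannot show whether a small remaining pool of SIRT1 still reaches the break. With only one site to repair, that pool might be sufficient, and agreement between the curves would be weak evidence that SIRT1 is dispensable for repair. The group is making no such claim, however. The RNA study will use the same transfection and leave the same residual protein, so whatever that protein does is properly included in the timing measured here. The same holds for off-target effects or changes in the cell cycle. Chromatin fractionation, a second siRNA or a knockout would add work without improving the scheduling decision.

The curves themselves could miss a brief divergence between 4 and 16 hours, so agreement will be best supported at the times sampled. That is a limit of the time course which no change to the blots would alter. Four independent experiments and a preset margin provide a sensible basis for judging agreement at those times.

The validation establishes what this decision needs, and there is little doubt that it should be run as planned. If its criteria are met and the curves agree, both arms can share one harvest schedule.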